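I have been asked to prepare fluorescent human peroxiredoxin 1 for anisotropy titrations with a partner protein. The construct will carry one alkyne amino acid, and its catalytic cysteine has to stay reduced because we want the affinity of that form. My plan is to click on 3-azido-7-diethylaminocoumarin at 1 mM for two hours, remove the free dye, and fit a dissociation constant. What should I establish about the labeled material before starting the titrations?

I need to know that the dye sits only on the alkyne and that the cysteine survives. An hour with millimolar azidocoumarin is enough to modify a reduced bacterial peroxiredoxin, with no copper or alkyne involved. The human protein may or may not follow suit, but if it does, I could be measuring the affinity of an altered enzyme. Removing free dye would not remove a covalent adduct.

I will give reduced, alkyne-free protein 1 mM azide for the full two hours, without copper, in my labeling buffer and under the same lights. A second tube gets solvent alone. After desalting, I will compare intact masses at +230.27 Da, for reagent minus N₂, and at −32.06 Da, for the species assigned as sulfur loss. That means setting the window below the parent and not confusing the lighter peak with dehydroalanine at −34.08 Da.

Permanent thiol blocking would defeat my purpose. If new peaks appear, I can try excluding light and retest to see whether it helps. I will label the main batch only under conditions that give no new peaks.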